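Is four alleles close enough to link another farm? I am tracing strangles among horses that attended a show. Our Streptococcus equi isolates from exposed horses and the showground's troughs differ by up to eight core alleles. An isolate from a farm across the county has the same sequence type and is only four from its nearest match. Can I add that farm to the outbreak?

Not yet. An unrelated isolate of a circulating lineage can be closer to members than they are to each other, fooling both cutoffs and UPGMA, which assumes equal rates of change.

Add unrelated matching isolates and build an outgroup-rooted neighbor-joining tree, using assembly-based calls alone or combined with read-based calls. Ask whether the farm falls inside the showground clade. Confirm with whole-genome MLST or SNPs, and check horse movements. This advice rests on limited Listeria evidence, so make sure your unrelated controls land outside.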